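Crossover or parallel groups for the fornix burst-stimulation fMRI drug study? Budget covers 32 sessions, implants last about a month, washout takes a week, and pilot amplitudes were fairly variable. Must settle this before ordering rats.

Go with a crossover, scanning 16 rats twice, because it removes stable differences in electrode placement and responsiveness. Order about 19 to cover surgical losses.

1. Allow 7 to 10 days after implantation, then scan a week apart, leaving time for rescheduling.
2. Randomise eight to drug first and eight to vehicle first, with blinded dosing.
3. Check your pilots for prolonged first hippocampal responses, which suggest afterdischarges and can accompany larger late responses. Rats can switch between scans, so pairing won't cancel this.
4. Keep each rat's current fixed and below afterdischarge threshold, and record responses before and after dosing.
5. Analyse the stable late trains with treatment and session as fixed effects and rat as a random effect. If both prolonged and brief patterns persist, classify each scan blind, report counts and also compare within class, allowing for roughly half the sessions in each.

Choose parallel groups of 16, ordering about 36, only if the drug has lasting effects or your bursts cause kindling or persistent potentiation. If any pilots were scanned twice, check those first, as poor agreement within rats would remove most of the crossover's statistical advantage.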